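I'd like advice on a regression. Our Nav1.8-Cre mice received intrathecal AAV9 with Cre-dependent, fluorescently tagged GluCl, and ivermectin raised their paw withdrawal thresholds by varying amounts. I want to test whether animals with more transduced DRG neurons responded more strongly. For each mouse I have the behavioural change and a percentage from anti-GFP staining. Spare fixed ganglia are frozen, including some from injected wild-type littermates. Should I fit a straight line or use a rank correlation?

Secure the percentages before fitting either. Tagged GluCl can be barely detectable in DRG neurons after intrathecal delivery, even with antibodies. Counts then shift with the threshold and probably miss cells, which could hide a real relationship with behaviour.

Section the spare ganglia under RNase-free conditions and run amplified in situ hybridisation, such as RNAscope, with a probe matching the tags. Include a neuronal costain, a positive-control probe for RNA quality and a negative-control probe on matching sections. Under constant imaging settings, classify neurons as positive above the negative-probe mean plus two standard deviations. Measure around 300 or more per mouse, and score the injected wild types to quantify leak.

Then plot behavioural change against the positive fraction, with one point per mouse. Fit a line if the trend looks linear, or use Spearman's correlation if it is simply monotonic. Label the predictor as neurons with mRNA for either subunit, since it does not measure functional channels.

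How much staining undercounts is not established. Compare both readouts on neighbouring sections before trusting your original values.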